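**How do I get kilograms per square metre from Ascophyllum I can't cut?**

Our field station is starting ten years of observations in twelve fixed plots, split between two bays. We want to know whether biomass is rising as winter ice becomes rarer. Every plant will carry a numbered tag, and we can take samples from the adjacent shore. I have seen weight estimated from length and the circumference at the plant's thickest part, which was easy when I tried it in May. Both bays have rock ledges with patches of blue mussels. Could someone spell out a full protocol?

**Best answer:** Put your tape near the holdfast, because the thickest part may not always be so easy to measure.

After a strong settlement, young mussels fasten the shoots into a mat. Including them overstates the plant: with the usual length times circumference squared, a bundle one tenth too large comes out roughly one fifth too heavy. Settlement varies annually, so you could mistake it for a response to ice. Picking the mat apart breaks shoots and removes part of the stock you are tracking.

**In the plots**

1. Define an individual as all shoots sharing a holdfast, and measure from there to the longest tip (L).
2. Count individuals under 2 cm, and take just the length of those from 2 to 10 cm.
3. For larger ones, also measure the circumference (c) enclosing every shoot, 2–3 cm above the holdfast. Hold the height and tightness constant, as errors here are magnified too. Write down how fouled the plant is, without untangling it.

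**On the adjacent shore**

4. Take identical measurements on around 200 individuals spanning your sizes. Harvest them, remove the animals and obtain fresh weights (B) in kilograms.

**At your desk**

5. Fit ln(B) = a + b ln(L × c), and see how L × c² and length alone compare. Model the 2–10 cm class separately from ln(L). Check that the bays have similar slopes before combining them.
6. Calculate each larger plant's mass as exp(a) × (L × c)^b × exp(MSE/2), where MSE is the residual mean square and the last factor corrects back-transformation bias. Correct the small plants likewise, total each plot and divide by its area.

Residual scatter on the log scale will be roughly twice that of the usual predictor, so read little into small changes in single plants. Have a second person remeasure a subset, and compare your totals with quadrats cleared nearby.

The case for switching rests on limited field experience, with neither bias nor damage quantified. Measuring fouled samples before and after cleaning will show your local bias. Where shoots always separate freely, maximum circumference is still more precise.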